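"Inactive," a hasty reader concludes when the fungus Cryptococcus grows in air despite an inhibitor of fatty acid synthesis. Yet the compound can work at the carbon dioxide level of tissue, possibly because the gas alters fungal membranes.

Likewise, a mutant of the force-sensing channel PIEZO1 can ignore the drug Yoda1 at rest but respond strongly during stretch, perhaps because force uncovers another binding site. Both negative tests omit the circumstance in which the effect appears.

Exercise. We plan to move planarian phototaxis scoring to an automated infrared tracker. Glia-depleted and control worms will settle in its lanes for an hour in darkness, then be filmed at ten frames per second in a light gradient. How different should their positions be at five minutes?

Solution. This instrument examines only an unchallenged state, where a requirement that depends on demand can stay invisible. The settled worm matches the fungus in air and the unstretched channel, though the mechanisms differ. Expect similar final positions, inviting the mistaken verdict that glia don't affect behaviour.

Depleted worms that navigate well after rest can be slow or fail after sustained stimulation, possibly because transmitters accumulate. Track a baseline, then give both groups 20 minutes of shaking at 50 to 100 rpm under direct light, checking that controls tolerate it. Return them directly to mid-lane, skipping the dark hour, and compare the groups' changes in position at each minute.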